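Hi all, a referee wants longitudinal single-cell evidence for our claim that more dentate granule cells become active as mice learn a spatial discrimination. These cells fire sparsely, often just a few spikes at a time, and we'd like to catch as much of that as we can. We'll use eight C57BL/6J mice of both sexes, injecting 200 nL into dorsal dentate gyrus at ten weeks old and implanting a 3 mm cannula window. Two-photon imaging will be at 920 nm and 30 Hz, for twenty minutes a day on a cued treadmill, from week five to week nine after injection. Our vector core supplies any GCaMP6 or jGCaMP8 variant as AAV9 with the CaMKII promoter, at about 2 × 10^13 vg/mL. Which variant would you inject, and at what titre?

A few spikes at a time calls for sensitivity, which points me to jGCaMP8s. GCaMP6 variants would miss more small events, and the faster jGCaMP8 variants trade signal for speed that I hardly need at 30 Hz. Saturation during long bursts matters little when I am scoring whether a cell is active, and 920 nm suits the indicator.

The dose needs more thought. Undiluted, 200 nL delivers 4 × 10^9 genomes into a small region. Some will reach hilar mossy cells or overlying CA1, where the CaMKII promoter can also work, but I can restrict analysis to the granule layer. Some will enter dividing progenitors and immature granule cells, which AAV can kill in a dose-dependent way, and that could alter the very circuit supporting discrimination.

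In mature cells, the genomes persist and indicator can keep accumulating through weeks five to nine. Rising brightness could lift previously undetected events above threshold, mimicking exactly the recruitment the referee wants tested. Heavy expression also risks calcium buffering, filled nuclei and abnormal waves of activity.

That last risk differs from the others, because the extra firing would be real and no brightness correction would remove it. I have been treating it as a matter of dose alone, yet the variants bind calcium differently and need not be equally harmless. I cannot rank their safety from their kinetics.

It has taken experiments in this region to show the difference. Strong expression of GCaMP6s or jGCaMP8s in granule cells can make mice epileptic, with generalized seizures clustering around weeks six to eight and then mostly subsiding. GCaMP6f delivered in the same way almost never does. Mice could therefore look normal at weeks five and nine while seizures in between contaminated my learning curve. Although the evidence is limited, I would rather lose small events than create the activity I am claiming.

I would inject GCaMP6f in 200 nL at about 2 × 10^12 vg/mL, going lower if signals allow, which should also spare more immature cells. I would first follow implanted pilot mice through week nine, checking signal quality and recording 24 hours of EEG with video weekly. I would also stagger the start of training while imaging everyone throughout, so that recruitment can be tied to learning separately from rising expression.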